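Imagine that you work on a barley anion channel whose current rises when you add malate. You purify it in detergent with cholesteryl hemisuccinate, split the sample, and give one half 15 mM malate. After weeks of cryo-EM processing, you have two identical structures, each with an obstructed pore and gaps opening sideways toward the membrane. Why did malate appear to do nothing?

Most of you will say that there is no voltage on a grid. But listen to the additive's name: hemisuccinate. Succinate is nearly malate, and here it comes attached to a greasy anchor. That anchor concentrates it in the micelle and can park it in those gaps, with its acidic end on the arginines that malate needs. Micromolar additive can then withstand millimolar ligand. You may have solved the same additive-bound, lipid-plugged structure twice.

How would you find out? Look for a sterol beside the binding site. Then do the experiment that counts: purify again, leaving the additive out from extraction onward, and image with and without malate. Classify every dataset equally on the pore and gaps, with symmetry off. Ask which particles have lost their lipid plug and gained malate, because an overlay of backbones can hide both events.

Be aware that this explanation is an inference from just one channel, and it mainly concerns sites reachable from the membrane. If the cleaner preparation changes nothing, your voltage answer deserves its turn.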